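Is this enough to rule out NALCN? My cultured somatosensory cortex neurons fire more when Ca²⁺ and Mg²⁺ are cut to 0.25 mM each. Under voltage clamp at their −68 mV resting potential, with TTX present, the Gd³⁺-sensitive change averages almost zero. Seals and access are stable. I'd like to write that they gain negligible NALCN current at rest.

Not yet. Gd³⁺ may be blocking two currents that cancel: NALCN and a voltage-dependent outward current recruited alongside it. Support for the latter is thin, so test your cells.

Repeat your subtraction from −100 to −50 mV and see whether it reverses far below zero. Provided current divided by voltage settles near −100 mV, where contamination seems least, multiply the −100 mV value by 0.68 to estimate the resting gain.

Don't present even that as a maximum. It assumes NALCN is ohmic, and any conductance loss with hyperpolarization, as can occur in expression systems, makes it too low.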